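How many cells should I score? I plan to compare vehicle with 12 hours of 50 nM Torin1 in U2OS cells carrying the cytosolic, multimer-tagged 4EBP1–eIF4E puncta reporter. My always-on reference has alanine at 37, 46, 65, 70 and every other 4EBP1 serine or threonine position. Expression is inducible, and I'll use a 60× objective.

Best answer: Replication only helps if the reference means what you think, and mutants called unresponsive often keep some regulation through sites left intact. With just T37A/T46A/S65A/T70A, this reporter can still gain puncta under Torin1, probably through other phosphorylation sites. Reports conflict, so anyone using that version as a ceiling or counter-screen should check it.

Yours has no serines or threonines left. That design gives constitutive puncta in this system, as does replacing the RAIP motif with alanines, so ordinary sampling will do. Score about 50 cells per condition in each of three replicates, compare matched fluorescence bins, and report the percentage with over ten puncta against your reference.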